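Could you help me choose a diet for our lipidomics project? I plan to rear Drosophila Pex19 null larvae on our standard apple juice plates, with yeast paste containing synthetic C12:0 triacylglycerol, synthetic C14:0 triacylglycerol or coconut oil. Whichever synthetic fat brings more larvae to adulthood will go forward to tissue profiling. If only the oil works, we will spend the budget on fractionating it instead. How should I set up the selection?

Pour the selection plates without nipagin. This routine antifungal hides the survival benefit of both synthetic fats in Pex19 mutants, while coconut oil rescues regardless. Standard plates would therefore send you off fractionating oil after discarding two active ingredients.

Start each fat at 5% in the paste. On the same agar, include unsupplemented mutants as your baseline, and feed healthy larvae every diet to expose harm from the preparations. Choose the fat for profiling from those nipagin-free counts, and keep that medium when rearing the animals for lipidomics.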